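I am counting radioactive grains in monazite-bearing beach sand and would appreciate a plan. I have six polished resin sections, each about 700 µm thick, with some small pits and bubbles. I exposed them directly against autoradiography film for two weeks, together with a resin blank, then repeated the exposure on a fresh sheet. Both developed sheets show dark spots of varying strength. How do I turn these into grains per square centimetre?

Ordinary spot counting against your blank is appropriate. Bubbles in sections this thick are a concern in high-voltage gas detectors, where they can create false hotspots, probably by electrical discharge, and each spot must be checked for a steady count rate. You used film, so there was no high voltage to cause that effect. You have no need to thin the sections or obtain time profiles.

1. Scan both sheets at the same resolution and settings, with automatic contrast adjustment turned off. Include a scale, and use an optical density step tablet if you want to compare spot strengths.

2. Measure the background darkness and its variation under the resin blank. Do this separately for each sheet, because development can differ.

3. Choose a threshold and minimum spot size that leave the blank essentially free of detections. Apply the same rule to all six sections.

4. Outline each section and count the distinct spots inside it. Inspect large patches by eye, splitting them only where separate centres are clear.

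5. Align the two exposures using the section outlines. Keep spots that appear in both, and reject obvious scratches or processing marks. List faint spots seen only once as uncertain.

6. Overlay the result on an electron microscope image. If you need mineral identities, use elemental mapping to look for phosphorus, rare earth elements and thorium at those positions. A spot with no exposed match may come from a buried grain.

7. Divide each accepted count by the area examined in square centimetres. Give the six values, their mean and their spread.

Report the film type, exposure time, threshold and section thickness with your results. Describe the figures as detectable grains per unit area, because very weak grains will be missed and touching grains may register as one.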